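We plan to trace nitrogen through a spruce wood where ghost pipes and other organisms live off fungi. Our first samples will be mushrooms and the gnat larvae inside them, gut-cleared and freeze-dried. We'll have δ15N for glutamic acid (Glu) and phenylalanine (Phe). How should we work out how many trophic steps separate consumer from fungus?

Counting steps requires a baseline that passes unchanged from food to feeder, and a baseline that shifts will distort the count. Bacterial promoter assays suffer this way when an activated regulator represses the reference promoter, inflating everything divided by it.

For your ghost pipes, that would matter. Fungus-fed plants can raise Phe 11–20‰ above the fungus, probably while making phenylpropanoids such as lignin, so Glu minus Phe looks autotrophic. But this requires a consumer that substantially enriches Phe. Yours are animals, which lack that pathway and leave Phe nearly as they receive it.

Use the ordinary difference. Calculate Glu minus Phe for the larvae, subtract the same quantity for their mushroom, and divide by 7.6‰. Larvae eating only fungus should come out about one step above it.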